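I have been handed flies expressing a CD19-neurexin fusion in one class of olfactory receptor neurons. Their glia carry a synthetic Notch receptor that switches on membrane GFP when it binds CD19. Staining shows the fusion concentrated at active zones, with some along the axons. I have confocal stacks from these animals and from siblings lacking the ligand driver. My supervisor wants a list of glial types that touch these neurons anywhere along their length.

Would neurexin mislead me here? It can when labeling is read as synaptic partnership, probably because leftover ligand on axon shafts activates receptors too. I would then test synaptobrevin and syndecan fusions against known non-partners, however good the staining looked. Reports on targeting differ between labs, so that would need my own check.

But my question concerns touch anywhere, so a glial cell labeled at a shaft is a correct answer. I will keep this construct, check labeling against the driverless siblings, and report glial types above background as contacts, without treating unlabeled types as excluded.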